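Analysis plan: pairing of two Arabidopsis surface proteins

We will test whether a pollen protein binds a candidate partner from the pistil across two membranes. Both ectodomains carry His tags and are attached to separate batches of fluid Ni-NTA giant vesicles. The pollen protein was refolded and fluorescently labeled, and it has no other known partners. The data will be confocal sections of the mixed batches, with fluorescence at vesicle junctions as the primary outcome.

Counting every bright junction as pairing could credit the partner with something the pollen protein does unaided. Some similarly anchored proteins, including refolded, labeled class I MHC, bind themselves, while many do not. Ours is untested, so we will first image each protein separately at working density in three preparations. We will calculate junction intensity divided by the summed free-membrane intensities of both vesicles, after background subtraction. Values above 1, with a lipid dye near 1, will indicate self-binding. In mixtures, distinct labels will let us score pollen–pistil junctions separately against these baselines.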